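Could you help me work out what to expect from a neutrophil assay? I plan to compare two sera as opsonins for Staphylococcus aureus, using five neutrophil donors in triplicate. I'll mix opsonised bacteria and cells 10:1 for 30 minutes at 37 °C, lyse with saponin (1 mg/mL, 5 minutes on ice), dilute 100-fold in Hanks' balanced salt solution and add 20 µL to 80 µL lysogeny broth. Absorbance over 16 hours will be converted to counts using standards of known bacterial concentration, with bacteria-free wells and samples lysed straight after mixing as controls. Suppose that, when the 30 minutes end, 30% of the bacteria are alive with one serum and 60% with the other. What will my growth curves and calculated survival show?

You should get similarly shaped growth curves that are offset in time, and calculated survivals close to 30% and 60%. The samples lysed straight after mixing will rise first, followed by the 60% samples and then the 30% samples. Bacteria-free wells should stay flat.

The starting number of live bacteria sets how long a well takes to reach a given absorbance. A twofold difference costs one doubling, so with a rough doubling time of 30 minutes, the two sera will be about 30 minutes apart. Relative to the time-zero control, the 60% curve will lag by roughly 20 minutes and the 30% curve by roughly 50. All will reach similar plateaus, so read every 5 to 10 minutes and use a threshold early in the rise.

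Could the saponin harm the survivors and make them look fewer? It lyses neutrophils by binding membrane cholesterol, which S. aureus lacks, and the exposure is brief and cold. Your two dilutions then total 500-fold, leaving about 2 µg/mL in the well, far too little to be expected to slow growth. The time-zero controls receive the same treatment too, so it won't distort the comparison.

Convert the threshold times to counts with your standards, divide by the matching time-zero count, and average the triplicates within each donor. Individual values will scatter, but the paired donor results should show about half as many survivors with the better opsonising serum.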